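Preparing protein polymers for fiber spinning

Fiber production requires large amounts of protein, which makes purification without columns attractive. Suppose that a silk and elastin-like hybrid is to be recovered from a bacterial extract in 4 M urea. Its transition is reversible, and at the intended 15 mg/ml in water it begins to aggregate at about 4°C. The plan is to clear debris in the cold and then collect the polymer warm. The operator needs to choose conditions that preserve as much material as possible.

The length of the cold spin deserves the closest attention. Elastin-like transitions occur across a temperature range, and they begin at lower temperatures in concentrated solutions, even ones that look clear. A polymer that starts aggregating near 4°C can therefore remain largely recoverable, but a customary long spin may send a good share out with the debris.

Losses that increase with spin time are known for the hydrophobic protein ELP[V2Y-45], prepared with a His tag from inclusion bodies. Half an hour can remove about a third of it, and a 2-minute spin halves that loss. Early aggregation is a possible explanation, while sample warming may account for most of the increase. For a silk hybrid, the loss is a risk, and the following recipe is a starting point to try on a small portion.

1. Remove the urea, which raises the transition temperature, by precipitating with 0.4 M ammonium sulfate and centrifuging for 20 minutes at 25°C and 17,000 g.
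2. Take up each gram of pellet in 7.5 ml of water at 4°C.
3. Centrifuge in a pre-chilled rotor for 2 minutes at 4°C and 17,000 g. Retain both fractions.
4. Let the supernatant stand for 30 minutes at room temperature. Collect the polymer with a full 20-minute spin at 25°C and 17,000 g, since sedimentation is now the goal.

At step 3, give a matched aliquot the laboratory's customary spin as well. Read both sample temperatures straight afterward, and improve the cooling if either has risen. Examine volume-matched pellets and supernatants on a gel before discarding anything. Assess the contaminant bands too, because the short spin is not known to preserve purity.

Similar, substantial losses at both times are a reason to try extracting the pellet again with cold water, or to purify by another route. If the customary spin leaves negligible polymer in the pellet, keep it. In other cases, scale up with the shortest cold spin that meets the purity requirement.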